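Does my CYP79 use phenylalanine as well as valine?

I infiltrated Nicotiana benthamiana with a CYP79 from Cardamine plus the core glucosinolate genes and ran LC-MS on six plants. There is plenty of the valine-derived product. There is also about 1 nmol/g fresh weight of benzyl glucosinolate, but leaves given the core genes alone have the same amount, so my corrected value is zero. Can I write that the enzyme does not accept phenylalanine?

Not yet, because that peak could be all host or all enzyme. Your correction assumes that the leaf keeps making its own benzyl glucosinolate after you add a CYP79, but an active CYP79 can push that background below detection. You may have subtracted real product, and more plants would not fix that.

Repeat with three treatments: your candidate, no CYP79, and a comparably active enzyme that does not use phenylalanine, such as CYP79D2. Match the downstream genes and each strain's dose. Publish all three unsubtracted, with detection limits. If you need your enzyme's share, give max(0, M − B) to M, where M is its mean and B is the no-CYP79 mean. Yours is 0–1 nmol/g before sampling error, provided it does not raise host production.

If CYP79D2 removes the peak while your enzyme retains it, suspect weak activity and test for oxime formation in microsomes given only phenylalanine. Don't subtract the CYP79D2 value either, since evidence for suppression is thin and enzymes may differ. Before excluding phenylalanine, try both the aliphatic and aromatic core pathways.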